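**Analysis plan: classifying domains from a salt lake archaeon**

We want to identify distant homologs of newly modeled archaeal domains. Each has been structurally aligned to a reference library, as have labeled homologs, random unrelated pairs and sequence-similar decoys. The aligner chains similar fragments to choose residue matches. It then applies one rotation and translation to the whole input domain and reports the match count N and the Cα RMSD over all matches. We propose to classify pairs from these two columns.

Use the reported N and RMSD directly, and calibrate a cutoff on the labeled pairs.

An aligner's RMSD needs replacing when it is measured after fragments have been moved independently. Such movement lets unrelated domains fit closely by hiding differences in how their parts are arranged. Here, fragments serve only to select matches. One transformation is applied to the intact domain and every match is counted, so the reported value already reflects overall arrangement. No new superposition is required.

The analysis will proceed as follows.

1. Tabulate N, RMSD and class for each labeled pair, using the same program settings as for the archaeal queries.
2. Divide the labeled data into training and test sets by superfamily, so that close relatives cannot appear on both sides.
3. Calculate s = RMSD − mN over a grid of slopes m. Length belongs in the score because a short match can achieve a small RMSD by chance.
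4. For each slope, locate the threshold below which 90% of training homologs fall. Retain the slope and threshold that reject the largest share of training negatives.
5. Freeze both values and measure sensitivity and true negative rate on the test set. Give separate rates for sequence-similar decoys and random pairs, since random pairs alone would overstate performance.
6. Score the archaeal pairs and list those below the threshold as candidate homologs.
7. Where significance is needed, estimate the mean μ and standard deviation σ of s among random unrelated pairs. If a quantile plot supports normality, report the lower tail probability of z = (s − μ)/σ.

Candidates will remain provisional where a common fold could explain the resemblance, as length and RMSD are not known to resolve that case. Rejected pairs that appear to differ by a large hinge motion will be examined by eye and, where appropriate, scored one domain at a time.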